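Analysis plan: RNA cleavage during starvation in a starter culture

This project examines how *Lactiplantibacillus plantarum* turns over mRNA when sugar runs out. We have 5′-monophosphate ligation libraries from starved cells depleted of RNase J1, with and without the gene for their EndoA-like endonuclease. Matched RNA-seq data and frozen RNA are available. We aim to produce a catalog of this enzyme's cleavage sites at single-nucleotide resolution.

**Rationale.** We will measure the distance between peaks and cuts before assigning any site. EndoA leaves unligatable 5′-hydroxyls. In J1-deficient *Bacillus subtilis*, an unidentified activity converts them to monophosphates by removing two nucleotides. Signal is then essentially absent at +1, the first nucleotide after the cut, and clear at +3, sometimes with further peaks. If that happens here, equating peaks with cuts would displace sites and inflate their number. The offset cannot be assumed in our species.

**Steps**

1. We will score each position as its count divided by the 90% winsorized mean of the 50 nt downstream, omitting the closest two. Initial cutoffs will be a score above 7.5 and more than 10 reads per million coding-sequence reads. Neighboring peaks will remain separate until inspected.
2. As the decisive measurement, we will subject frozen RNA to end-enriched sequencing with cDNA circularization, which detects original ends whatever their phosphorylation state. A kinase-treated ligation library should recover the same ends.
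3. We will map upstream 3′ ends after removing 3′ and cyclic phosphates. In *B. subtilis*, this uses a strain lacking all four known 3′ exonucleases. If we cannot build an equivalent, missing ends will count as uninformative.
4. We will compare coordinates. Abutting, directly ligatable ends will indicate an untrimmed cut. Ends that abut only in the chemistry-independent data, with a monophosphate peak just downstream, will suggest a trimmed hydroxyl end.
5. We will require both original and shifted ends to disappear in the nuclease deletion, after normalization to local RNA abundance.

**Reporting.** Peaks sharing one fixed upstream 3′ end will become one catalog entry, placed at the original cut. We will tabulate offsets against the base at +6, which is associated with the extent of trimming in *B. subtilis*. Any preference may partly reflect fragment stability, and we will not extend the offsets to cells with normal J1 levels.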